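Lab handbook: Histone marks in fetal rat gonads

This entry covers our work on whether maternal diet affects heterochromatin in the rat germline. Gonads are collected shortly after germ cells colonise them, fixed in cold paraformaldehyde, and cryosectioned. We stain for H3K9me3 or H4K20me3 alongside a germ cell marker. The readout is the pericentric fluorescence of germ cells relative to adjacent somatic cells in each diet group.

Compare preparations before comparing diets. In E11.5 mouse gonads, routine fixation can make germ cells falsely negative while the soma stains normally. The evidence is limited, and rat tissue needs its own check.

1. Wash two adjacent control slides in PBS to remove the embedding medium.
2. **Post-fix one in 4% paraformaldehyde for 30 minutes at 37 °C**, because extra fixation preserves the mouse signal. Give the other ten minutes at room temperature to reveal fixation dependence.
3. Rinse, block and stain them together. Do not substitute antigen retrieval, which can leave a false negative uncorrected.
4. Dry freshly dissociated gonadal cells slowly in 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain them. These spreads provide an independent check.
5. Measure whole-nucleus and DAPI-dense-region mean intensities at fixed settings, since focus size also depends on clustering.
6. Use the section protocol that agrees with the spreads for every diet group. Record a mark as lost only when it is missing from both extended-fixation sections and spreads.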